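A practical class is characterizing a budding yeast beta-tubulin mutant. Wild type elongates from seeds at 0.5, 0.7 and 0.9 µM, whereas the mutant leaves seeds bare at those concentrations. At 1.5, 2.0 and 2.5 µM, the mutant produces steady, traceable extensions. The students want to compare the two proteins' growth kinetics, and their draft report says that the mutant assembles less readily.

Question 1. When would bare seeds be misleading evidence of weak assembly?

They mislead when a mutant favors assembly so strongly that it polymerizes or aggregates in solution at the concentrations used for wild type. Such a protein should be diluted well below the wild-type range, and blended 1:1 with wild type only if no concentration gives measurable growth.

Question 2. Which observation settles whether that is happening here?

The mutant grows properly when more of it is loaded. If assembly in solution had spoiled the lower concentrations, adding protein would have made matters worse. The bare seeds therefore lay below its working range, and the students' reading is right for this preparation. Neither further dilution nor blending is needed.

Question 3. How should the class finish the analysis?

They should fit v = kC − b for each protein, with v as growth rate and C as tubulin concentration, using the chambers that showed growth. They should compare the slopes, k, as measures of apparent on-rate, state each concentration range, and confirm the result with an independent preparation.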